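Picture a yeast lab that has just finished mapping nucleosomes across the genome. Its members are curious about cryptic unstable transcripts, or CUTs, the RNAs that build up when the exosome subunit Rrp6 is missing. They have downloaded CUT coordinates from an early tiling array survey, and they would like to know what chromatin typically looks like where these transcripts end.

The usual move is to average every entry, but a misclassified minority can supply a dip that real CUTs lack. Stable transcripts, remember, have nucleosome-depleted 3′ ends. So retest membership first. Using replicated, strand-specific RNA-seq matching your strain and conditions, compute (rrp6Δ + 1)/(wild type + 1) from normalised coverage at each nucleotide. Confirm entries that stay about twofold up or more, leaving faint ones undecided. Now plot confirmed and unconfirmed entries separately, and describe CUTs from the confirmed curve. A dip concentrated in the other curve should not be credited to the class.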